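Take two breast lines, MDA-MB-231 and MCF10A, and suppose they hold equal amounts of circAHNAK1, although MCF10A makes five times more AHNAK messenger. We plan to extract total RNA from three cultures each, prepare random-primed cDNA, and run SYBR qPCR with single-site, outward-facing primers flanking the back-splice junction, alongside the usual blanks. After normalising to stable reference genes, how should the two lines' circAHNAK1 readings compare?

The detail that stands out is that AHNAK is an unusually repetitive transcript, with a huge exon encoding many similar units in tandem. Outward-facing primers are normally specific for a circle because they point away from each other on linear cDNA. In a tandem repeat, however, a primer in one unit can face its partner in the next and amplify the ordinary messenger. If that happened, we would see an inflated reading in MCF10A, which has five times more of it.

For this to occur, at least one primer would need a second binding site that placed the pair face to face. Our primers each bind at a single site, so on linear AHNAK cDNA they remain pointed apart and cannot amplify exponentially, however much messenger is present. The same applies to any carried-over genomic DNA. Only when the back-splice joins the downstream end to the upstream end do they face each other across a short product. Reverse transcriptase can occasionally switch templates and mimic such a junction, but these events are generally rare and should contribute little beside a real, measurable circle.

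The rest of the design treats the two lines alike. Total RNA retains circles, and random primers copy them without needing a poly(A) tail. The extra AHNAK messenger is a tiny share of the total RNA, so it will not compete appreciably for primers or enzyme. Stable reference genes then correct for differences in input and cDNA yield.

We should therefore find about the same normalised circAHNAK1 level in both lines, with a ratio near one and a ΔΔCt near zero, within the scatter of three cultures. The fivefold difference would appear only in a separate assay for the linear messenger, where MCF10A would come up roughly 2.3 cycles earlier.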